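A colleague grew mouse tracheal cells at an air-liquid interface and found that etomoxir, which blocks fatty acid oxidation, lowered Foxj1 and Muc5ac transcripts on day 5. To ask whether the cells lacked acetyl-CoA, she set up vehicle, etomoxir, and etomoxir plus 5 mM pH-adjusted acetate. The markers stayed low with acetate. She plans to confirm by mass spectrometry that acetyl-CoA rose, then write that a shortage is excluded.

That conclusion would be premature. At 5 mM, acetate or citrate can itself stop airway differentiation, possibly through feedback on fatty acid oxidation. Rescue could therefore fail even if acetyl-CoA rose.

Before measuring metabolites, she should repeat with an acetate-only arm, using three independent cultures, matched pH and sodium, and a day 0 baseline. With mean log expression V for vehicle, I for etomoxir and S for acetate alone, a perfect bypass would recover only about (S − I)/(V − I) of the loss. A value near zero makes the rescue uninformative. She should then seek a lower, harmless dose, although none may exist.

Separately, she should leave oxidation intact, inhibit the citrate carrier SLC25A1 and ATP citrate lyase individually from airlift, and count ciliated cells around day 10. Fewer ciliated cells in healthy cultures would fit a cytosolic shortage. Before accepting a null, she should confirm depletion through histone acetylation and try knockdown or the lyase inhibitor BMS-303141.

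Evidence for supplement suppression is thin and laboratories' results are mixed, so both effects need checking in her cultures.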